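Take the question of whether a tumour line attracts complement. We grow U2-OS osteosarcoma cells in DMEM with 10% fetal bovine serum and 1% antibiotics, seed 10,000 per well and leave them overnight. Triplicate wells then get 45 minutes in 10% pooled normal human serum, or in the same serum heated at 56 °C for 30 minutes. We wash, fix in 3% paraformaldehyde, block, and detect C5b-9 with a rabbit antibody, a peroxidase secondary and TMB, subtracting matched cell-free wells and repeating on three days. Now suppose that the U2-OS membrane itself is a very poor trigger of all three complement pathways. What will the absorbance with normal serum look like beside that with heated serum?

Your comparison depends on whether anything besides the membrane can leave C5b-9 in the wells. Ten percent serum supplies roughly 100 µg/ml C3 and several µg/ml of each terminal component, ample for 10,000 cells, and 45 minutes is long enough for deposition. Heating abolishes that activity, so a real trigger would show.

One candidate is activation on the plastic or in solution. Your cells cover perhaps a third to a half of a 96-well bottom, leaving plenty of exposed surface. However, matched cell-free wells have that surface too, and any mismatch from cell coverage should tend towards slight oversubtraction. Complexes formed in solution lose their ability to insert into membranes almost immediately, are captured by vitronectin and clusterin, and mostly wash away.

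Mycoplasma could also supply an activating surface. At around a hundred organisms per cell, each roughly 0.3 µm² in area, it would add about 30 µm² to a cell surface of a few thousand. Concentrated deposition there could be detectable, but that requires a substantial infection, and nothing you describe suggests one. Meanwhile, the cells' CD46, CD55 and CD59 should restrain bystander deposition.

I would therefore expect the corrected absorbance with normal serum to be low and about the same as with heated serum, perhaps marginally higher. Raw readings may be higher with normal serum, but the cell-free subtraction should remove most of that difference.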